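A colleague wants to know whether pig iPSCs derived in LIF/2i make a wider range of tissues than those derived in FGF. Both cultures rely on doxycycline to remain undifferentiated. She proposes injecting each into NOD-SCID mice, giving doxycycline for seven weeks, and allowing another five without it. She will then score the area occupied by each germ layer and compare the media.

The five-week wait could turn this into a comparison of what survives withdrawal. Doxycycline-dependent pig teratomas can dwindle within days of stopping, to around half their width in a week, though the evidence amounts to anecdote about one line.

She should inject 1.5 million cells and give 2 mg/mL doxycycline in the water for her seven weeks. She needs spare mice, since only about half may develop tumors and FGF-grown cells can yield none. An absent tumor cannot be scored for tissue range.

Within each medium, she should leave some tumor-bearing mice on the drug, withdraw it from the rest, and measure daily. Shrinking tumors should be collected within about a week, with matched samples from the other groups, and scored for donor-derived lineages.

Is this certain to give a fair comparison? No. A one-week harvest can show markers of all three layers, but it isn't known to be the best timing, and it cannot rescue grafts that never grow. She should adopt daily measurement anyway and compare the media only at matching times after withdrawal.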